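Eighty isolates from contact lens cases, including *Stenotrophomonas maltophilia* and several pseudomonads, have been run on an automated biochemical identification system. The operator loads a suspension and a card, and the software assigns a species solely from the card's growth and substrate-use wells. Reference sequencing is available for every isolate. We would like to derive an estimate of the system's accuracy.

A bench oxidase result can alter a software identification only if the software uses it. Where it does, product-dependent positives can give *S. maltophilia* another non-fermenter's name, so the product needs checking on that species and suspect positives need a second brand. This system uses only its own wells, so ordinary scoring applies. Assign each isolate one if its reported species matches sequencing, and zero otherwise, including unidentified isolates. Accuracy is the mean of those scores, which equals matches divided by 80. Report it with a binomial confidence interval.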